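Can a clean preparation miss a whole population? I've been reading about bacteria that make two kinds of protein-shelled enzyme compartment. Although the particles are similar in size, each kind's standard purification can recover only its own enzyme activity, and nobody knows why. What I take from this is that similar objects needn't travel together, so a blank result may only describe the recovery procedure.

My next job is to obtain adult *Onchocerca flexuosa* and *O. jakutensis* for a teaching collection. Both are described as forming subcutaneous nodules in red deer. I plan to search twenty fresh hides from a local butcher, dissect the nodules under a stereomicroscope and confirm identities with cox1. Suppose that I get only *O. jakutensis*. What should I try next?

I'd be tempted to order more hides or try another district. But "subcutaneous" promises no more about joint recovery than particle size does. Skinning is my purification, and repeating it could make me abandon a perfectly good source of the second worm.

Only the pattern carries over, because here the reason is known. *O. jakutensis* nodules adhere to the hide, and *O. flexuosa* nodules mostly remain in the carcass's back-muscle fascia. My hides would therefore be no evidence of local rarity. I also need no second extraction procedure, since one skinning exposes both surfaces. I'll ask to see the butcher's carcasses before trimming, search from shoulder blades to sacrum and over the thighs, and confirm those worms by morphology and sequence too.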